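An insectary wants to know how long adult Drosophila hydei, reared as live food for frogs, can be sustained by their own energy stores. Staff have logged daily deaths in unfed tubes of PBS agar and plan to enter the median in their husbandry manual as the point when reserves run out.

That entry could understate the reserves. Death follows either fuel exhaustion or some earlier failure, so survival equals reserve duration minus any time lost to the medium. Estimating the first term means shrinking the second. Make 2% agar with only the holidic fly diet's buffer, salts and trace metals, and compare it with PBS, including a pH-matched batch without acetic acid to exclude calories. Gains can reach days in D. melanogaster, though evidence is slight and hydei needs its own check. Confirm triglyceride and glycogen depletion before writing that reserves ran out.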